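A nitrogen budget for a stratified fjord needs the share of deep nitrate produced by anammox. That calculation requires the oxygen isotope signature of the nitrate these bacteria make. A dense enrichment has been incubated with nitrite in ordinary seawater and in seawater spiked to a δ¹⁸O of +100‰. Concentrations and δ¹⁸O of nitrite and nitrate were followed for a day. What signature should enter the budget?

Most people would fit both waters jointly. But exchange moves nitrite δ¹⁸O at k(δwater + εeq − δnitrite), where εeq is the equilibrium offset. Missed exchange, Δk, therefore leaves an error of Δk(δwater + εeq − δnitrite), which labelling magnifies. Since new nitrate ≈ ⅔δnitrite + ⅓δwater − E, even the combined isotope effect E can absorb it. Pooling hides this.

That explanation is unconfirmed, but true effects cannot depend on the label. So run four graded waters in triplicate, fit bottles separately, and plot every parameter against δwater. Pool only without trends. Otherwise, provisionally use near-natural estimates and test the budget across the full range.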